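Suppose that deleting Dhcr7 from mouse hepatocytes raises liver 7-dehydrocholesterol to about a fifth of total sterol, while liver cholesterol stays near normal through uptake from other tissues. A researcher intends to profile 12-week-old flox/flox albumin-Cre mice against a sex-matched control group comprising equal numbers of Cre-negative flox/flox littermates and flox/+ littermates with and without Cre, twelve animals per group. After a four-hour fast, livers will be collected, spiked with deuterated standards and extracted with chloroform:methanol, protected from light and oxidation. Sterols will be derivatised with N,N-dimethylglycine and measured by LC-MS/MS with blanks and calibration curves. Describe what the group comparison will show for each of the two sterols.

I'll follow the sterols from the hepatocyte onwards. By twelve weeks albumin-Cre should have recombined nearly all hepatocytes, and export in bile or lipoproteins is already accounted for in the stated liver levels. Some controls lack one hepatic Dhcr7 copy, but the remaining copy should clear nearly all the precursor. They would need to accumulate it to many percent of total sterol to blur the comparison, which is implausible for this recessive defect.

Chloroform:methanol recovers both free sterols and their esters. Dimethylglycine, however, needs a free hydroxyl, and no saponification is described, so the esters get left out of the measurement. Could that hide the accumulation? Almost all the 7-dehydrocholesterol would have to be esterified, whereas most sterol in a normal chow-fed mouse liver is free in membranes, and this precursor enters membranes readily. Omitting esters could shift the proportions somewhat, but it would not erase the difference.

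Next I ask what 7-dehydrocholesterol could become. Its diene oxidises and reacts to light easily, but the extraction is protected, and a matching deuterated standard tracks losses through derivatisation. Some may isomerise to 8-dehydrocholesterol in the animal, which, like desmosterol, has the same mass and needs chromatographic separation. Imperfect separation would inflate the small control value and reduce the fold change, but those sterols are far too scarce in controls to close the gap.

I therefore expect 7-dehydrocholesterol to be strikingly higher in the knockouts, at roughly a fifth of measured sterol, or about a quarter of the cholesterol value, against trace levels in controls. That probably means a rise of tens of times or more. Cholesterol per gram of liver should be similar between groups, although its share of total sterol will fall to about 80%. I would report both as free sterols.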